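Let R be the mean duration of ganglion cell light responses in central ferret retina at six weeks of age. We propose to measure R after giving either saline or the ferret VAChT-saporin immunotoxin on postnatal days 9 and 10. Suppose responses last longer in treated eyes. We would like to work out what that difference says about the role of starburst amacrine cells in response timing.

Begin with how the difference arises. The injection changes cell populations, and the remaining circuit produces R. As a simple approximation,

ΔR = aS + bH + cG + other changes,

where S, H and G are the fractions of starburst, horizontal and ganglion cells lost, and a, b and c are their unknown effects.

Reading ΔR as aS requires the remaining terms to be negligible. Selective antibody staining describes binding in fixed tissue and measures none of them. Ganglion cell counts constrain only G. Yet in central ferret retina under this treatment, H is about 0.9, as large as S, even while most ganglion cells survive.

It follows that losses must be measured across the entire depth. Stain for ChAT, Brn3a and recoverin, and obtain H from calbindin and calretinin cells along the outer edge of the inner nuclear layer. At matched eccentricity, calculate each loss as 1 − (treated count ÷ saline count), and measure thickness too.

Those counts supply S, H and G, but one difference cannot determine a, b and c. Report ΔR as the treatment's effect on response duration in a generally disrupted circuit.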